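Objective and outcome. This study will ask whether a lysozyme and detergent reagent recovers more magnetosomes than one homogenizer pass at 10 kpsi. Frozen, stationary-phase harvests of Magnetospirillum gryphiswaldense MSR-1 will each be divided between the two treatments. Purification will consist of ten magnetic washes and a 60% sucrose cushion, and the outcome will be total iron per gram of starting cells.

Analysis. At around 90% enzymatic lysis, intact cells survive this purification and iron exceeds that of mechanical preparations, possibly through their contents. Ranking will therefore depend on a cell count. Dispersed products will be counted by phase contrast and DNA staining, validated with known cell additions. Maximum carried-over iron will be estimated as cell number multiplied by starting iron per cell. Where this is small relative to the treatment difference, iron will be compared without correction. Where it covers much of that difference, or clumps could obscure cells, we will withhold the ranking and re-extract mechanically.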